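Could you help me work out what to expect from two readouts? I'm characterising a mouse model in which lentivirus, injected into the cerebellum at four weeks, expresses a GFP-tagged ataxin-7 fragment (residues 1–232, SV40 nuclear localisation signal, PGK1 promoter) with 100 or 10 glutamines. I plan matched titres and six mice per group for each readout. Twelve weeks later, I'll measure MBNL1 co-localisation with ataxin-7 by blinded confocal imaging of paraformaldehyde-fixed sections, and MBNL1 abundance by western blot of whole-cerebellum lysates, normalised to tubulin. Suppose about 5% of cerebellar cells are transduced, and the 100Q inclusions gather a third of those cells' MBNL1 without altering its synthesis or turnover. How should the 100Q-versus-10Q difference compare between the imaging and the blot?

Imaging examines the transduced cells individually. Gathering a third of their MBNL1 into small inclusions should produce bright foci overlapping ataxin-7, against a largely diffuse pattern with 10Q.

The blot measures total protein, and moving MBNL1 within a cell leaves that unchanged when synthesis and turnover are unaltered. Even if all the trapped protein escaped extraction, the loss would be one third of 5%, or roughly 1.7%, assuming transduced cells contain average amounts. That is well below what a western with six mice per group can resolve.

An overexpressed, tagged fragment might recruit MBNL1 differently from native full-length ataxin-7. That bears on extrapolating to patients, but your comparison is within this model, where both groups share the tag, truncation, promoter and titre, so it doesn't alter the prediction.

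Expect a clear increase in co-localisation with 100Q and essentially identical MBNL1-to-tubulin ratios on the blot. Together, those results are just what redistribution in a small minority of cells should give.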